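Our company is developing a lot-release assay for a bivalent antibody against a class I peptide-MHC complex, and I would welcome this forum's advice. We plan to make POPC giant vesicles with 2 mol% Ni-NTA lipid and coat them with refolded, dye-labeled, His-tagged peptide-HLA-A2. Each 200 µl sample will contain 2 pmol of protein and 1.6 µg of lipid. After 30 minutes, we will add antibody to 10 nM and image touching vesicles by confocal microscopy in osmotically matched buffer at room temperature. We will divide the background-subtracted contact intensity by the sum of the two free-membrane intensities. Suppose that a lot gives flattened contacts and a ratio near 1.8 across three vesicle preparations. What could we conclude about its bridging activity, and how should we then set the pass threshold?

My first thought is that 1.8 looks like bridging. Two membranes simply lying together should give a ratio of 1, because the denominator already includes both. Osmotic deflation or lipid adhesion could flatten a contact, but wouldn't by itself concentrate the protein there.

Could free protein or overloaded vesicles mislead me? The lipid amounts to 1.6 µg divided by 760 g/mol, or about 2.1 nmol. That gives 2,100 × 0.02 = 42 pmol of Ni-NTA, with half facing outward, comfortably above the 2 pmol of protein. Antigen is 2 pmol/200 µl = 10 nM, matching the antibody. Saturation could reduce bridging at that dose, but wouldn't create enrichment.

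What I can't exclude is that the coated vesicles adhere without antibody. Even weak attraction between HLA molecules on opposing membranes could draw them into a contact and flatten it. Dye interactions, partly unfolded heavy chains or multiply tagged aggregates reaching nickel on both vesicles might do this too. I don't know that any of these occurs here, but each could give 1.8 with a completely inactive lot. Three vesicle preparations would reproduce the artifact faithfully, and the plan includes no measurement without antibody.

That also undermines the threshold. A cutoff placed between 1 and 1.8 assumes the baseline is 1, and if it is actually 1.7, the assay could pass almost anything.

So I would conclude that HLA is enriched at contacts, with antibody bridging plausible but unproven, and I would set no threshold yet. I would first image matched vesicles given antibody-free formulation buffer, using the same protein batch and timing. If that baseline is clearly lower, I would set limits on the increase above it, relative to a reference lot, using reference mixtures with known fractions of inactive antibody to establish that a subpotent lot fails. I think some true bridging is more likely than not, but I am sure that 1.8 alone cannot justify release.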